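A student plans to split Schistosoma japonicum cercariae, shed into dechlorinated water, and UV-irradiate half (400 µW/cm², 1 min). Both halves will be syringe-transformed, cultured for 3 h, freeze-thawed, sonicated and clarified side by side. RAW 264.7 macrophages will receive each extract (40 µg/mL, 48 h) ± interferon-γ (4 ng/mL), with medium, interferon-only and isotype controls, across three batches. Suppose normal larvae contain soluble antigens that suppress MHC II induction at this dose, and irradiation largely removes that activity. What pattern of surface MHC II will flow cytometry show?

Interferon-γ alone will raise surface MHC II well above the low level seen in medium. With normal larval extract present, that rise will be clearly blunted. With irradiated extract, MHC II will reach or approach the interferon-only level. Without interferon, cells given either extract should stay near baseline, and isotype controls should show only background staining. For both median fluorescence and percentage of positive cells, the expected order is interferon alone ≥ interferon plus irradiated extract > interferon plus normal extract ≥ medium.

Resting RAW 264.7 cells display little MHC II. Interferon-γ signals through STAT1 to induce the transactivator CIITA, which switches on the class II genes, and 48 hours is ample for the protein to reach the surface. A suppressor of induction therefore shows itself mainly in the stimulated wells. Because irradiation removes most of the activity, the same protein dose from irradiated larvae leaves induction largely intact.

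Snail-shed larvae are not sterile, so could endotoxin, which can alter the interferon response, create the difference? It would have to be consistently more abundant in one extract. Both halves come from one suspension and are processed side by side, so they share their starting load and anything introduced by reagents. The UV dose, 24 mJ/cm², can kill bacteria but leaves their endotoxin essentially intact, and three hours gives bacteria newly transferred from water little time to outgrow that shared load. Any endotoxin should therefore shift both extract groups similarly, and it is an unlikely source of a clear gap across three batches.

The interferon-treated histograms will thus shift left with normal extract and nearly overlap the positive control with irradiated extract.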